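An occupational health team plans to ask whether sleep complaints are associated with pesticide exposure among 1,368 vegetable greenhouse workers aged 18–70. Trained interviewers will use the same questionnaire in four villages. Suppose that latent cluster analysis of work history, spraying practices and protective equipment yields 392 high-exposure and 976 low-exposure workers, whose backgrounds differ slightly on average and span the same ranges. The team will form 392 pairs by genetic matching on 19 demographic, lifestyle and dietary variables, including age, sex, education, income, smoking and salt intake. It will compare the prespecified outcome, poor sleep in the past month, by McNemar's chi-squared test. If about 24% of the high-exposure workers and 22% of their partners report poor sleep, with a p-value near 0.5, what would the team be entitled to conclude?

Genetic matching searches for variable weights that make the matched groups as alike as possible, and McNemar's test then uses the pairs whose members differ in outcome.

Nineteen variables might seem too many to balance, but the method needs only similar group distributions, without identical partners. Serious imbalance would require poor overlap or too few candidates. Here the groups differ only slightly, span the same ranges and offer about 2.5 candidates per high-exposure worker, so leftover differences in those variables are unlikely to change the result.

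The team can conclude that it found no evidence of an association between high, compared with low, exposure and poor sleep in the past month among otherwise similar workers. The difference is about 94 versus 86 people, well within chance. Assuming roughly 140 discordant pairs, the 95% confidence interval around the two-point difference runs from about −4 to +8 percentage points, corresponding to an odds ratio near 1.1 (roughly 0.8 to 1.6). A large excess in the high-exposure group is therefore unlikely, while a modest one remains possible.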